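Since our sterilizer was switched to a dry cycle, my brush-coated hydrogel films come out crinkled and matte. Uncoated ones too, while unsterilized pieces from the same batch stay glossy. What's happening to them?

They are almost certainly drying out in the new cycle. Heat and any vacuum pull water from the surface first, and uneven shrinkage buckles the film into fine wrinkles that scatter light. Because the uncoated films do it too, the brush is not the cause, although it could be damaged along the way.

Soak an affected piece in water or your usual buffer overnight, then compare its appearance and wet mass with those of a similar unsterilized piece.

- If the gloss and mass return, it was simple dehydration. Check under the microscope while wet for cracks or peeling before trusting the coating.
- If it stays crinkled and swells less, drying while hot has probably set the structure through extra crystallization or crosslinking, as happens readily with PVA. Yellowing or brittleness suggests degradation as well. Remake those films.
- If the haze rinses off quickly, part of it was dried buffer salt.

The fix is to sterilize them submerged in water or PBS on a liquid cycle, typically 121 °C for 15 to 20 minutes for small volumes, with slow exhaust and no drying stage. Use loosely capped vials, and hold the films loosely between pieces of mesh if they curl. Find out whether "dry" means steam followed by vacuum drying or true dry heat, which usually runs at 160 to 180 °C and is too harsh for most hydrogels. Don't put liquids through either program.

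If you can't get the old cycle back, borrow another autoclave, or prepare the films aseptically from sterile-filtered solutions. For cell culture, 30 minutes in 70% ethanol followed by thorough sterile rinses often suffices, but it does not kill spores and can temporarily shrink the gel. For implants, gamma irradiation while hydrated is an option, provided you recheck the modulus and coating.

Run a few spare pieces first, and keep the crinkled ones out of biological experiments, since roughness alone can change cell attachment and tissue response.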